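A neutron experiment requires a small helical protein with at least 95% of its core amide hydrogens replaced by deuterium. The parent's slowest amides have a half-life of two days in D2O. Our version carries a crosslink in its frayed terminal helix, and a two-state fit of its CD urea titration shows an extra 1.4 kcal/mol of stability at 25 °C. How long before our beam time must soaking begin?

When refolding outpaces chemical exchange, k_observed = K_open × k_intrinsic, so core amides slow by exp(ΔΔG_core/RT). CD instead sums core and terminal helicity. If the terminal helix melts independently, its statistical weight multiplies the open and closed core states equally and cancels from K_open. Crosslinking then shifts the titration while mainly protecting nearby amides.

The predicted tenfold slowing is therefore a likely ceiling. Using t = half-life × log2(20), expect little more than nine days, rather than ninety. Independence is an assumption with limited evidence, so verify exchange on an aliquot well beforehand.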